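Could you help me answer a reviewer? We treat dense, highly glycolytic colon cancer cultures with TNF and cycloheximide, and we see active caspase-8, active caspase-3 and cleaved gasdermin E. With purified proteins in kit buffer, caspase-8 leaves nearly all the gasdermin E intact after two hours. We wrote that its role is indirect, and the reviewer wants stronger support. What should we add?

Hold off on "indirect" until you have varied pH. Your cultures may acidify, and caspase-8 cleavage of gasdermin E, though feeble in ordinary buffer, improves considerably at pH 6.5. Longer incubations in kit buffer would miss that.

First, bring a MES/HEPES caspase buffer to pH 7.4, 7.0 and 6.5 at 37 °C. Give each portion 2 µM gasdermin E, with or without 100 nM caspase-8, and compare cleavage at 0, 30 and 120 minutes.

Second, verify that an inhibitor and the D270A mutant each eliminate the product at 6.5. Include caspase-8 with a known substrate, and caspase-3 with gasdermin E, at the highest and lowest pH.

Third, measure cytosolic pH during TNF treatment and repeat the digest at that value. Silence the two caspases individually, because both cut after Asp270 and their products look alike. If the cells acidify, ask whether about 5 mM ammonium chloride reduces cleavage.

Acidified cells appear able to skip caspase-3, although that idea has little evidence behind it so far. Give the reviewer your conclusion with the pH attached.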